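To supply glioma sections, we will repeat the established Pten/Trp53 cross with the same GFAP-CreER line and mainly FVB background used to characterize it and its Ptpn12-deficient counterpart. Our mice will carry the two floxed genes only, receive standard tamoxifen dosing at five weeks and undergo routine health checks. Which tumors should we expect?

Comments. Relying on one marker risks including other things that carry it, much as mapping the silencing complex HUSH by its subunit MPP8 also captures MPP8 bound elsewhere. This driver indeed reaches a little skin endothelium, which is why new gene combinations call for searching CD31-stained vessels.

Those cells need a permissive genotype to form tumors, however. Additional Ptpn12 loss makes angiosarcoma almost universal, but here Ptpn12 is intact, and the line, background and age match established conditions. Expect gliomas and some other tumors, without cutaneous vascular lesions.

1. Confirm genotypes and induce at five weeks.
2. Monitor health on the usual schedule.
3. Collect brains at the normal endpoints and confirm glioma histologically.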